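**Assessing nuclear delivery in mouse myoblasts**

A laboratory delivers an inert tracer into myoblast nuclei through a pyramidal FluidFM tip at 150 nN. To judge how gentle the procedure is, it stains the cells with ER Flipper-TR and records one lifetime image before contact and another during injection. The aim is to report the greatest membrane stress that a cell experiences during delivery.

These two images may miss the peak. Removing a pyramid appears to stress the cell a second time, raising envelope and ER lifetimes beyond their values under load, even when nothing is injected.

Extend imaging through the hold, immediately after removal and about five minutes later. Frames of 18–40 seconds are suitable. Keep dwell time and retraction speed constant. Treat the envelope, ER and contact site separately, taking the long lifetime from a two-exponential reconvolution with the short component fixed per image. Report two quantities:

Loading = indented lifetime − baseline

Withdrawal = first lifetime after removal − last lifetime in contact

A positive withdrawal value indicates probable added stress if it exceeds both drift in untouched cells and creep in cells left indented equally long. It is not proof, since the dye reports lipid packing.

Include a sharpened cylinder of similar stiffness. It should avoid the second rise and load the cell more locally, which also helps reveal cytoskeletal drug effects that pyramids obscure. These expectations rest on limited evidence from human cells, so pilot both shapes in myoblasts.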